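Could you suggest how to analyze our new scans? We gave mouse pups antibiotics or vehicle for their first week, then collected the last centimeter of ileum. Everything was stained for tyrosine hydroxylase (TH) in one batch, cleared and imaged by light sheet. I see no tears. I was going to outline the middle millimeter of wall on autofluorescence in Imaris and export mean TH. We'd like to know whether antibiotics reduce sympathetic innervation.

Before choosing that millimeter, establish that its layers are all there. Pup ileum can lose its outer muscle and myenteric plexus without an obvious tear, which could imitate the reduction you are looking for.

Have someone code the files, then use Surfaces to reconstruct each whole segment from both channels. Spin it around and look for edges where muscle gives way to bare submucosa, consulting slices when unsure. Measure only where both plexuses are complete, even if that means dropping a segment. Keep faint wall if its layers are intact.

Next, leave TH switched on and cut out bundles that run in from the mesentery. Your autofluorescence outline could include them and inflate the mean. Follow their paths, since a brightness cutoff could take plexus too.

Exclude mucosa and lumen, mask the raw TH channel, and divide its sum by the retained volume. Reinspect the masks and compare how much each group lost. The size of these biases is unknown, so try untrimmed and slightly altered masks as well. Finally, trace fiber length there, because dimmer axons may simply contain less TH.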